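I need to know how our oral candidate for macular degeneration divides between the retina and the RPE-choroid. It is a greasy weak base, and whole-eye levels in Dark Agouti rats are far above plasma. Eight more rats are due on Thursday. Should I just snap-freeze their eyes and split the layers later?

Use formalin instead. Your whole-eye levels suggest melanin binding, and thawed retina retains pigment that could multiply its apparent concentration.

Collect both ocular fluids before removing each eye. Fix it for 90 minutes at room temperature in 2 mL of 10% neutral buffered formalin, open it, ease the retina away, and peel the RPE-choroid from the sclera. Confirm the split histologically.

Pigmented eyes seem to keep most of their drug, on limited evidence. Check overall retention by leaving some fellow eyes unfixed and comparing concentrations in undivided posterior segments.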